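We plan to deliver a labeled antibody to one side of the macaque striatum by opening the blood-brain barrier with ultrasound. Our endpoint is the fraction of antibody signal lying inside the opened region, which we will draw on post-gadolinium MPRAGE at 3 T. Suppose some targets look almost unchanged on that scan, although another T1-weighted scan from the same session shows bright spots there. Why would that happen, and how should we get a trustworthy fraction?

A fraction calculated straight from those MPRAGE masks could count antibody at real openings as lying outside them. In macaque striatum at 3 T, leakage can be hard to see on MPRAGE while forming distinct foci on T1-SPACE, a 3D variable-flip-angle turbo spin echo sequence.

The reason is unsettled. Turbo spin echo darkens flowing blood, which may help distinguish leaked from circulating gadolinium. It may instead be more responsive to small amounts in tissue. Your mismatch could also reflect scan timing or a vein. Results vary between labs and better boundary accuracy is unproven, so settle the masks as follows.

1. Check what your other scan is, and include both SPACE and MPRAGE after contrast. Set SPACE to TR 700 ms, TE 6.4 ms and 0.5 mm isotropic voxels over 128 × 128 × 96 mm.
2. Collect anatomy and any oxygenation images first. Inject gadolinium at 0.2 mL/kg roughly 2.5 hours after sonication, checking the dose against your formulation, and standardize the wait before scanning.
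3. Align the images with the pre-contrast MPRAGE and hand-draw enhancement along the beam path, without seeing the antibody data.
4. Review each spot in three planes and against the unsonicated striatum, since slow venous and capillary blood can remain bright.
5. In two to four planned sessions, alternate sequence order with matched resolution and similar scan lengths. Compare target-versus-mirror contrast-to-noise, blinded outlines and false foci on the unsonicated side. If order decides the winner, repeat with equal delays after injection.
6. Register the antibody map, then divide its signal inside the mask by its total in your predefined analysis region. Do not treat MRI brightness as permeability, which requires dynamic imaging or T1 mapping.

Calculate the endpoint from SPACE masks if SPACE wins in both orders. Otherwise use MPRAGE masks, aided as necessary by baseline subtraction and vessel masking.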